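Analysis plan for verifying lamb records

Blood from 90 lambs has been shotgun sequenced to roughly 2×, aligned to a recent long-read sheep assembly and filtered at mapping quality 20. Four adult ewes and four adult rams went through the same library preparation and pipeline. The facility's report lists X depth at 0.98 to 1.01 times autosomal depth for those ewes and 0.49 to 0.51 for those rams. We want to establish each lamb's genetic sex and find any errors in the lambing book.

Sex will be assigned from Rx, the ratio of X to autosomal coverage. Conventional thresholds fail when a reference and pipeline shift this ratio downward. Sheep aligned to Oar_v4.0, for example, can fall near 0.74 for females and 0.42 for males, possibly because the assembly is incomplete, and thresholds must then be drawn from the observed clusters. Here, identically processed adults of known sex already sit at the theoretical 1.0 and 0.5. There is no shift to accommodate, so we will use the conventional thresholds.

1. We will count each lamb's filtered reads on the X and on each of the 26 autosomes, and divide every count by that chromosome's length in the assembly used.
2. We will divide the X figure by each autosomal figure and take the mean of the 26 ratios as Rx.
3. We will obtain the standard error by dividing the standard deviation of those ratios by √26. The 95% confidence interval will extend 1.96 standard errors on either side of Rx.
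4. As routine quality control, we will plot the lambs alongside the adults and confirm that they form two groups at the same positions, the upper about twice as high as the lower.
5. We will report XX when the lower confidence limit exceeds 0.80 and XY when the upper limit is under 0.60. All other lambs will be reported as undetermined.
6. We will review read counts for any lamb with a wide interval. A narrow interval outside both groups will prompt a check for mixed DNA or a chromosomal abnormality.
7. We will compare the assignments with the lambing book and resolve disagreements by checking ear tags, tube labels and, if necessary, the animal itself.

The final table will give each lamb's identifier, Rx, confidence interval, genetic sex and recorded sex.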